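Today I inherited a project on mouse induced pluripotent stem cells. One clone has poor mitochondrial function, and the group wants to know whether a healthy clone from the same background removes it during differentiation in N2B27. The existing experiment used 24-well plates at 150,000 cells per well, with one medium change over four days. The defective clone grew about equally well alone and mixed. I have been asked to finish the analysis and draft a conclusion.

Writing that reprogrammed cells escape competition could credit the cells with something the culture conditions caused. These wells started near 80,000 cells/cm² and were barely fed. In differentiating mouse embryonic stem cells, defective cells depend on ATF4, which amino acid shortage induces. They are eliminated when L-proline represses it, so a crowded, hungry well can shelter them.

I cannot assume that this carries over to induced cells. Even in embryonic lines, the density evidence involves one genotype, other laboratories get varying results, and depletion is an inference. I need to test it here.

First, and most importantly, I will use fewer cells. With 1.9 cm² wells, 20,000 cells/cm² means about 19,000 of each clone. I will bracket that with half and double, retain the old density for comparison, and grow each clone alone at every total.

Second, all wells will get the same volume of fresh medium daily, containing about 0.2 mM proline. I will not spike in more to force an effect, since another 0.5 mM can kill even healthy cells grown alone.

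Third, I will count on days three and four, when competition should be under way. Expansion is cells recovered over cells plated, and my score is 1 − (defective expansion together / defective expansion alone). I will keep the highest-scoring density at which both monocultures grow well.

Fourth, if elimination appears, I will check its cause. Day-three ATF4 should be high in the defective clone alone and low beside healthy cells. Withdrawing proline from day one for 48 hours should rescue it, as should 20 nM halofuginone, while half-strength proline should permit killing again.

Finally, I will assay spent medium from the dense wells and see whether replenishing proline brings elimination back. Until then, my draft can say only that none was detected in dense, infrequently fed cultures.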